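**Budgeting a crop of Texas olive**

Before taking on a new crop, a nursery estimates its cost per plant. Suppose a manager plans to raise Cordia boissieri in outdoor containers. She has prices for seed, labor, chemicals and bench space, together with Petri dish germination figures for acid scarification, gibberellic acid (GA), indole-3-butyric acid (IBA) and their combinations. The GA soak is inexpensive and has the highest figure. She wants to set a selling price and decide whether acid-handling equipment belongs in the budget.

Both decisions depend on one ratio:

Cost per seedling = cost of buying, treating and tending one sown seed ÷ live seedlings per seed sown.

The denominator must come from production containers. In this species, GA alone can lead in dishes yet do little outdoors, where acid, GA and IBA together can yield several times as many plants. A budget built on the dishes could thus badly understate costs and eliminate equipment needed for the better treatment. One untested explanation is that irrigation leaches GA before enough enters an intact endocarp, while IBA powder promotes mold mainly in wet dishes.

Obtain the denominator from a pilot crop. Let the dishes guide doses, and read their combinations individually, because a component with no average effect may help in one pairing and harm in another. Allot roughly 70 seeds each to no treatment, the three single treatments, acid plus GA, and the full sequence. Use the nursery's regular soil and irrigation.

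For the full sequence, trained staff with proper protection scarify in 95% sulfuric acid for 120 minutes, then neutralize, wash and dry the seed. They next soak it in 100 mg/L GA for 24 hours, drain and dry it, and apply 3% IBA powder. This order protects the hormones from acid and keeps the powder from washing off. Other species need their own acid times.

Emergence takes about a month on average, so count for at least two. Estimate seedling proportions with a binomial model, including a treatment-by-setting interaction if dish data are analyzed too. Total failure calls for a viability test. Then put each container proportion and its confidence limits into the cost ratio.

If the budget is due first, provide for the full sequence and small comparison groups. Treat the price as provisional, since the evidence comes from one site and does not separate the contributions of acid and IBA.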